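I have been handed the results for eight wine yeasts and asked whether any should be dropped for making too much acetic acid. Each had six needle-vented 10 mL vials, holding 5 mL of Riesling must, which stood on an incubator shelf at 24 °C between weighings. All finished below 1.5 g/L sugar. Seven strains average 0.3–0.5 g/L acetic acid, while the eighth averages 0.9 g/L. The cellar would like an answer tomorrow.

These vials stood still with 5 mL in them, which is the arrangement I would have picked for close replicates. High acetic acid in such small ferments makes me ask about aeration, because shaking adds scatter and shifts the chemistry, probably through oxygen uptake. At 5 mL it generally brings the acid down. At 3 mL it lifts both the acid and acetaldehyde well out of the wine range, although mean CO2 release still looks like that of larger shaken vessels. Nothing here was shaken, so that explanation is unavailable and I have no reason to repeat the screen.

I will do the ordinary analysis. I will plot the individual values, inspect the residuals, and run a one-way ANOVA with Tukey comparisons. Since labs do not all find the same repeatability with this format, I will also check each strain's standard deviation as a percentage of its mean.

Seven strains lie within the usual 0.2–0.6 g/L. If the eighth separates clearly from them, I will report it as a high producer in this must and recommend dropping it.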